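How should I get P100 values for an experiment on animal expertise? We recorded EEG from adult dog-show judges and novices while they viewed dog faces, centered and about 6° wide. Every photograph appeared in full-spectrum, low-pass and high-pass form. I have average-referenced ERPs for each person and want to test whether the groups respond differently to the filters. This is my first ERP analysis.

The standard recipe takes the maximum over O1, Oz and O2, but it assumes that every condition peaks positively there. With small, centered high-pass human faces, all three sites can dip negative instead, so the "peak" may be merely the end of your search range. Results across labs are uneven, and dog faces may behave differently, so check your own recordings.

Plan on PO7 and PO8 for all three image types. Within each group, graph each type separately at those two sites and the occipital three, and view scalp maps near 100 ms. Lumping the types together can disguise a sign flip. Choose sites because they show a positive-going peak everywhere, without regard to the expertise effect.

Then use one window for everybody. Try 60 to 140 ms, going beyond 140 if any peak needs more room. There is no consensus on whether high-pass peaks come sooner or later, or are bigger or smaller. Extract each person's tallest local maximum by condition and electrode, make sure it comes before the N170, and mark missing peaks. Analyze amplitude and latency with filter and hemisphere within participants and expertise between them.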